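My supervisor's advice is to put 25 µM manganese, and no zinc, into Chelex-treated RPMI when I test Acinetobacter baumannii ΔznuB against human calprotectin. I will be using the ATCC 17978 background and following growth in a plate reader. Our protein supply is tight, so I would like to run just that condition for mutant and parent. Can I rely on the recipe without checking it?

No. Follow the advice, but include the check, because this effect has not come out the same way in every lab. The recipe does address a real problem in your strain and medium. When both metals are scarce, parent and mutant both grow feebly and you cannot see the mutant's extra sensitivity. Supplying manganese alone exposes it.

1. Add 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄ to your Chelex-treated RPMI.
2. Prepare calprotectin at five times each final concentration in 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂. Combine one volume with four volumes of medium to span 0–400 µg/mL.
3. Bring the main series to a final 25 µM manganese, leaving zinc out.
4. Set up three more conditions for each strain: neither metal, 25 µM zinc alone, and both metals. To conserve protein, run these at just 0 and 100 µg/mL calprotectin.
5. Dilute overnight cultures 1:20 in Chelex-treated RPMI with no metals added. After one hour, dilute them 1:50 into the wells.
6. Read through the unprocessed curves, then divide growth at 10–12 hours by that of the same strain in the same medium without calprotectin.

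The recipe is working for you if the strains separate most clearly with manganese alone and zinc abolishes that separation. Also compare the mutant with and without manganese in the buffer-only wells, which costs no protein. Manganese should not depress its growth there. If either check fails, test the zinc defect independently with 20–25 µM TPEN in LB, which needs no added manganese and in which 50 µM zinc fully rescues the mutant.

If protein runs short, drop an intermediate dose from the main series and keep the controls on the first plate.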